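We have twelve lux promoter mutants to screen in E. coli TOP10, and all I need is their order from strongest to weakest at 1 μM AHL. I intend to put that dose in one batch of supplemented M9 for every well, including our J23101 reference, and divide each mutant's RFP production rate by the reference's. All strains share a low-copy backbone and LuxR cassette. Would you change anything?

No, that design answers your question. LuxR with AHL does repress J23101, which matters when you want standard Relative Promoter Units or a curve across doses. You only want an order at one dose, and dividing twelve values by the same number changes neither their order nor their ratios.

Calculate (dF/dt)/OD from background-subtracted fluorescence and optical density, average it over exponential growth, and normalize as you propose. Label the scores as relative to J23101 with LuxR and 1 μM AHL, and rank the mutants directly.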